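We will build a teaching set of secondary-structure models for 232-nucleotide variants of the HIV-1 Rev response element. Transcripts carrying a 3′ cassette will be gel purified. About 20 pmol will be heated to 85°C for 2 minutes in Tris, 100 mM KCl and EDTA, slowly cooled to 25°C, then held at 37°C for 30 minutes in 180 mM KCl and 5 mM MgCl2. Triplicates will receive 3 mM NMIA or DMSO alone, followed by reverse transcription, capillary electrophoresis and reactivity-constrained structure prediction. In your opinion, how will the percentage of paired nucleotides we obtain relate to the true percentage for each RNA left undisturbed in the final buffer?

If I imagine these percentages turning out wrong despite clean DMSO lanes and matching triplicates, I would look first at refolding, because a reproducibly trapped structure passes both checks. Slow cooling without magnesium could favour one arrangement that then persists. However, it lets the stable helices form, and 30 minutes at 37°C with magnesium allows further adjustment. The RRE can adopt alternative four- and five-stem-loop folds, so a single model may conceal a mixture. Those folds share most of their helices and pair similar numbers of bases, whereas a large error would require dozens of nucleotides to change between paired and unpaired.

Could NMIA itself distort the answer? It reacts over minutes, so it can register transient opening, but 3 mM should modify each molecule only sparsely. Some unpaired, stacked nucleotides will also be unreactive. I expect these effects to misplace a few pairs, with errors in both directions, and ten misclassified nucleotides amount to only about four percentage points.

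I therefore expect your percentages to be close to the true values, roughly within five points, with no strong systematic bias. Count only the 232 RRE nucleotides, excluding the cassette, and teach the overall percentage as more secure than any particular branching arrangement.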